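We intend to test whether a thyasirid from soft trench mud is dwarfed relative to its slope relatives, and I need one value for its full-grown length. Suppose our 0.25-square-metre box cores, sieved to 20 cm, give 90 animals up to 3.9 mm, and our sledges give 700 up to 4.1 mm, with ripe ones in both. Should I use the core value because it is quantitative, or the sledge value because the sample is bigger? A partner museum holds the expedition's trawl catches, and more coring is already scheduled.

What stands out is that both values come from gear that can miss large trench thyasirids while catching hundreds of small ones. Their agreement therefore does not establish a growth limit, and either could create false dwarfism. The ripe animals don't resolve this, because maturity need not end growth.

1. Begin with the museum, since its material is the most direct chance to change your answer. Ask for hauls that dug deeply and landed plenty of sediment, and sort them. These can hold large shells absent from cores and sledges, though the evidence for that benefit is sparse.
2. Tabulate the greatest lengths by gear. Look through related species too, because a bigger, more angular shell with a stronger sulcus could be under another name. Try DNA or prodissoconch characters to establish whether it is yours.
3. Measure across the size range to 0.1 mm, describing small and large shells individually enough to show any change in shape.
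4. If no haul is suitable, try keeping the sediment below 20 cm from the next few scheduled cores and sieving it on its own. Large animals may live down there, and finding them would be a reason to sieve deeper routinely. They may instead be uncommon or clustered, so empty lower layers would not demonstrate dwarfism.
5. In your data table, record gear, sieved depth, length of ripe specimens and observed maximum in separate columns.

If larger members of the species emerge, use the new maximum. If many specimens from deep-digging, large-volume samples at several sites still stop near 4 mm, treat the species as minute and make your comparison. With neither result, don't book extra ship time. Enter 4.1 mm as the largest shell examined, mark full-grown size and form as unconfirmed, and make no claim of dwarfism.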